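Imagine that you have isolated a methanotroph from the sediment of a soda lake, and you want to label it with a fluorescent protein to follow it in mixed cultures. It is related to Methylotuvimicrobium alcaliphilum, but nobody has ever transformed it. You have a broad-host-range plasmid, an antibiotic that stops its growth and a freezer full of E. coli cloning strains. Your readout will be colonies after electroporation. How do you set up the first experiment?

The usual move is to prepare unmethylated DNA and sweep the voltage, and its flaw is that you may have chosen DNA that fails at every voltage. Unmethylated DNA helps in many bacteria because it escapes nucleases that attack methylated sites. But M. alcaliphilum should be given plasmid from Dam⁺ Dcm⁺ E. coli. Leave off Dcm, or both marks, and you can get no colonies at all. Perhaps the marks shield sites that would be cut, though that is unproven and the evidence is narrow.

Can you simply copy that choice? No, because in its relative M. buryatense, even Dam⁺ Dcm⁺ DNA can fail where plasmid reisolated from that species works. For your isolate, you must test the DNA source first.

Begin by preparing one plasmid in three hosts. Use TOP10 for both marks, a Dam-only host such as BL21, and JM110 for neither. If you can conjugate the plasmid into your isolate and recover it, add that as a fourth preparation.

Next, pulse equal amounts into one batch of cells at one setting. Include a no-DNA control, and a known replicating vector once you have one. Recover without antibiotic, taking overnight as a first guess, and plate a recorded fraction.

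Then divide the colony count by the product of micrograms of DNA and fraction plated. Do this about three times, and confirm colonies by PCR. These hosts differ in other genes too, so you learn which source works without proving why.

Only now should you fix the best source and compare wash buffers, voltages and recovery times.

Finally, if establishment stays poor, ask what plasmids your isolate already carries. The native plasmid of M. alcaliphilum seems to hinder IncP vectors even during conjugation, so changing the delivery route may not help. A cured recipient is worth considering, but you would have to measure any gain for electroporation yourself.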